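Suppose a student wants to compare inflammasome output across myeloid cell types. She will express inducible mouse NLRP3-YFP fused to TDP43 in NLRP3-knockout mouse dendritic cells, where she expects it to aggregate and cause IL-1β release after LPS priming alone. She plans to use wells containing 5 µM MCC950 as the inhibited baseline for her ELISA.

**Why might that baseline fail?**

In immortalized mouse macrophages, this clustered, trigger-free fusion resists MCC950 at up to 10 µM, although its binding site is unmutated. Dendritic cells are a different host, so she should check whether her baseline wells would be inhibited at all.

**How should she check?**

At both low and high induction, she should titrate 0.1–10 µM MCC950 alongside 0.5–2.5 µM oridonin, which suppresses the fusion in macrophages. Drugs go in 30 minutes ahead of LPS and inducer. About 11 hours later, she measures supernatant IL-1β and calculates 100 × treated/vehicle for each construct. Nigericin-stimulated wild type confirms drug activity. A trimerized pyrin domain, which needs no NACHT, reveals doses that disturb priming, viability or downstream steps.

**What should she decide if only oridonin inhibits the fusion?**

She should not infer NACHT bypass. That question requires a Walker A mutant, whose loss of activity at comparable expression would show that NACHT is still needed. She should set her baseline with oridonin, at a dose that spares the pyrin trimer.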